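Dear Student,

If you let the quickest cases decide when you look, you will often write "never" where the truth is "later".

Think of mutant mice whose uteri have too few glands and respond weakly to progesterone. Give them the implantation signal LIF on the day that suits normal mice, and they seem beyond rescue. Their tissue simply isn't ready, and the same treatment a day later restores embryo attachment.

Or take Yoda1, a compound that makes red blood cells lose water. Half an hour suffices in calcium-rich saline, but in culture medium the effect takes hours, probably owing to lower calcium. Sample on the saline schedule and you would dismiss a working drug.

Both mistakes come from carrying a timetable over to a slower subject. Now to your plan.

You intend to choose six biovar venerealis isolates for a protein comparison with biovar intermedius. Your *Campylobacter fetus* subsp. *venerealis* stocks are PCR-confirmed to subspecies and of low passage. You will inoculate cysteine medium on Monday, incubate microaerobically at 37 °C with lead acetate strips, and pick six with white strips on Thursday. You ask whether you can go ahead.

You are selecting for a lack of response by a fixed day, which also selects anything running late. Thursday is your normal dosing day or your saline schedule, and a slow H₂S producer is your unready uterus or your cell in medium. You could end up with intermedius in both groups, blurring the differences you want. Where intermedius makes up about 85% of isolates, half your picks could be wrong.

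So please revise it first. Roughly a fifth of intermedius isolates leave the strip white at 72 hours, which is why Thursday's result can't establish biovar venerealis. Keep the containers sealed, include an uninoculated control, and look again on Saturday, day five. Most of the latecomers will have blackened their strips. Since a few won't, run the L-cysteine transporter PCR on the remaining candidates. Reject those giving 714 bp, and choose your six from those giving 310 bp.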